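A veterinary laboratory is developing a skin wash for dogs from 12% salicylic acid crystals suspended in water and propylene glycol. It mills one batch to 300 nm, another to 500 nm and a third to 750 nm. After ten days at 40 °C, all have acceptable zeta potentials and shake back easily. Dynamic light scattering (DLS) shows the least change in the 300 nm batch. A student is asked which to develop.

Picking the steadiest DLS reading could mean picking a batch that contains large crystals.

Question 1. What could these tests miss?

They could miss sparse, micron-sized needles, because DLS describes the prevailing nanoparticles and the other checks concern aggregation and caking.

Question 2. Why might the 300 nm batch be most vulnerable?

Smaller particles are more soluble and feed growing crystals. Warmth accelerates this.

Question 3. What must precede ranking?

The student must inspect redispersed, undiluted samples microscopically at 200× and 500×, both fresh and after storage, and reject batches with needles exceeding 2 µm.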